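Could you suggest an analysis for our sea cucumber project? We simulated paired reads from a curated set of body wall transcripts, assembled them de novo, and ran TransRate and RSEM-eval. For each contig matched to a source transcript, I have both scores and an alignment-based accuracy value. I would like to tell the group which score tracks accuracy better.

Run the comparison twice. An accurate contig contained in a longer one can lose its reads to it and score at the bottom, and a pile of these can decide the winner.

First, calculate each tool's Spearman correlation with accuracy on all matched contigs. Then remove every contig at TransRate's minimum or with an RSEM-eval score at or below zero, and recalculate both. Show your group both pairs with contig counts, since the filtered pair alone selects on the scores being tested. Name a winner only if the two analyses agree.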